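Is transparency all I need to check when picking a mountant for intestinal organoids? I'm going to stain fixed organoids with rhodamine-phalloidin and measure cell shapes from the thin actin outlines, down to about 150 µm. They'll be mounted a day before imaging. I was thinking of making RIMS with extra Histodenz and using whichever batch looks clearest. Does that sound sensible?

Judge by the outlines, because the clearest sample needn't give the best fluorescence. Histodenz is iohexol, and it makes rhodamine dimmer. Adding extra costs you more signal.

I'd go the other way and try OPTIClear, where other solutes supply part of the refractive index. Per 10 mL of final aqueous solution, use 3.2 g iohexol, 2.5 g 2,2′-thiodiethanol and 2 g N-methylglucamine, with hydrochloric acid to pH 7–8. Keep the organoids in it at 37 °C for at least six hours and use it as the mountant. It softens the penalty, though you won't get back to buffer brightness.

I can't promise which medium wins in organoids, so use a spare stained batch to find out. Image it in PBS, split it between ordinary RIMS and OPTIClear, and leave the microscope settings alone. Measure outline intensity relative to background in the outermost cells and 150 µm in, first after equilibration and then after your one-day wait.

If OPTIClear gives better contrast by that measure, use it. If it's a draw, stick with ordinary RIMS.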